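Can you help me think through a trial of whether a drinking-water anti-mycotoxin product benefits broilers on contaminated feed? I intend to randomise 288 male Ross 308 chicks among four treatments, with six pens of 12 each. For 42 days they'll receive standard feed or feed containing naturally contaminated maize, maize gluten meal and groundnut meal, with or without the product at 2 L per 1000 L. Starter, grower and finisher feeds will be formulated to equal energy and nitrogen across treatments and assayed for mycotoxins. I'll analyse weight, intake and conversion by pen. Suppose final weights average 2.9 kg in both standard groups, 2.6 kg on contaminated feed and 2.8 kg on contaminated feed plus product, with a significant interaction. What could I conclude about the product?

The contaminated ration costs 0.3 kg per bird without the product and 0.1 kg with it. The product therefore adds 0.2 kg on contaminated feed and nothing evident on standard feed, and the significant interaction, analysed by pen, supports that difference directly.

The main alternative is that the rations differ nutritionally. Mould can deplete grain fat, and equal nitrogen does not guarantee equal digestible amino acids, particularly with lysine-poor gluten and groundnut meals. Matching energy and nitrogen removes the largest differences, but some of the 0.3 kg deficit could still be nutritional. That cannot bias the product comparison, however, because both contaminated groups eat the same feed.

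To change the interpretation, the product would have to act by replacing a missing nutrient. At a rough lifetime water intake of 8 to 9 L, each bird receives about 17 mL of product, against roughly 4.5 kg of feed containing 900 g of protein. This is negligible as energy or protein. A vitamin, trace mineral or concentrated amino acid could matter at that dose, but only if the product supplied precisely what the ration lacked, which is unlikely with normal premix and amino acid balancing. The identical weights on standard feed also argue against general growth promotion.

The supported conclusion is that the product, at 2 L per 1000 L, reduced the growth depression caused by this naturally contaminated ration, recovering about 200 g per bird, or two-thirds of the deficit. This is consistent with mitigation of mycotoxin effects at the assayed concentrations, and intake and conversion will show whether the birds ate more or used feed better. The weights alone do not establish complete protection, toxin binding or degradation, or efficacy against other toxin mixtures.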